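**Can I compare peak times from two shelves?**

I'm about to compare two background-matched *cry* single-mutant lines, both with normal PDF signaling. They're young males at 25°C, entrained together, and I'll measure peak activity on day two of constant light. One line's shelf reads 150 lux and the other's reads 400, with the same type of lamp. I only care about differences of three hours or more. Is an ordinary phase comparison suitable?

Yes. Brightness moves the constant-light peak by hours when flies lack both CRY and PDF signaling. Yours retain PDF signaling, and young *cry* single-mutant males at 25°C shift less than an hour across 30–1,000 lux. Both shelves fall inside that range, and the difference you care about is much larger.

Fit a cosine to each fly's day-two activity and take the circular mean of the peaks for each line. Subtract one from the other, wrap as ((difference + 12) mod 24) − 12, and report that value. Go ahead with the shelves you have.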